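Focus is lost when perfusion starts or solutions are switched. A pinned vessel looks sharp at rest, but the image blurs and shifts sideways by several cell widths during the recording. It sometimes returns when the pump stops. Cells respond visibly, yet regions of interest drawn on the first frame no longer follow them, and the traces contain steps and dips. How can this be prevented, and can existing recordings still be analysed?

The likeliest cause is a pressure or fluid level change moving the tissue or flexing the coverslip, especially as the image sometimes recovers. Run the pump while focusing on a pin or chamber mark. If that stays still, the tissue is moving.

1. For tissue movement, stretch the vessel to its in vivo length and add pins near the imaging field, particularly along the upstream edge.

2. For chamber movement, clamp it, tape the tubing to the stage and use a short, wide outlet to reduce back pressure.

3. For jolts on switching, match flow rates and temperatures, purge bubbles and switch without interrupting flow. Unless flow onset is the stimulus, focus with perfusion already running.

Many existing recordings should be usable. Correct sideways movement by registering to an average of sharp frames, using TurboReg in Fiji, or NoRMCorre if the tissue warps. Then redraw the regions slightly inside the cell borders and check that they follow the cells throughout.

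Registration cannot restore focus, so exclude blurred frames by a consistent rule and take a new baseline if the focal plane changed. Steps that coincide with movement across all cells are suspect. Where blur hides the onset, report the later response and leave out latency and initial peak.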